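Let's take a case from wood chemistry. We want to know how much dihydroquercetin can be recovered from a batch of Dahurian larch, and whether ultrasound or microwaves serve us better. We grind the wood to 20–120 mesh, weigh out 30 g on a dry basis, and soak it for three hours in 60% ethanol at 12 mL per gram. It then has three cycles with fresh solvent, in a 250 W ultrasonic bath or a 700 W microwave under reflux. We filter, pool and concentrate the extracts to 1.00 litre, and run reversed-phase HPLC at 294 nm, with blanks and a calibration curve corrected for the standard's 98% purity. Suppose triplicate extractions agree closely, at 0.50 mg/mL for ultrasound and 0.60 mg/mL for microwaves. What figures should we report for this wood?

We first convert concentration to mass. One litre contains 500 mg of dihydroquercetin after ultrasound and 600 mg after microwaves, each from 30 g of dry wood. The calibration already accounts for the standard's purity, so we make no further correction.

Could stopping at three cycles leave enough behind to matter? Each cycle uses 360 mL of a good solvent on finely ground, presoaked wood. If the wood holds back roughly 2–3 mL per gram, about a fifth of the dissolved material carries over each time, leaving around 1% after three cycles. That is far too little to explain the gap. Any material released more slowly under one treatment is part of the difference in performance we set out to measure.

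We therefore report recovered yields of **16.7 mg/g of dry wood (1.67%) for ultrasound and 20.0 mg/g (2.00%) for microwaves**, each with its triplicate standard deviation. Under these conditions, microwaves recover 20% more.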